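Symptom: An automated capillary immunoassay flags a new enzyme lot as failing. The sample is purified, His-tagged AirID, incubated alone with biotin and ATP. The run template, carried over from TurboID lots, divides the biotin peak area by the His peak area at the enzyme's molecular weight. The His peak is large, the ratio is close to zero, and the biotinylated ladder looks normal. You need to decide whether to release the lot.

Change the assay before judging the lot. The ratio measures self-biotinylation, which TurboID was selected for. Unfused AirID can be fully active without detectably labelling itself, and separating it in a capillary does not change that.

Keep the His measurement to confirm that the enzyme is present. For activity, choose a protein with the BirA acceptor peptide (AviTag) whose peak resolves from the enzyme's. Incubate it with biotin and ATP, with and without the lot, and move the biotin integration window to the substrate's molecular weight. A peak clearly above the enzyme-free control demonstrates catalysis. If there is none, repeat with fresh biotin and ATP before blaming the protein.

To certify proximity labelling, you also need a bait fusion to label a known partner, while free AirID and non-binder controls stay near background. Such fusions can acquire a biotin peak of their own.

The expectation for free AirID rests on limited immunoblot evidence, and a sensitive instrument might pick up a trace. You can inspect the enzyme's position in the same run, but base release on the substrate.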